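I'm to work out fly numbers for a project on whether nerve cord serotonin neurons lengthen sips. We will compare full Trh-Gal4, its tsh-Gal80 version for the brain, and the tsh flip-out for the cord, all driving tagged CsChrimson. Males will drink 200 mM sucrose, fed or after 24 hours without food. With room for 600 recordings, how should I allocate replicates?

Before doing sums, I notice that the groups are named for places but defined by a gene. Markers are often shared beyond the population they're known for, and then that population is held responsible for everything that happens. Immunologists depleting helper T cells with anti-CD4 can inadvertently slow a myeloma, probably because the tumour displays CD4 as well.

If my "cord" group contains brain neurons, more flies will only sharpen an estimate that I might assign to the wrong organ. Nor can I assume that the two restricted drivers are complementary.

In fact the flip-out retains a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, with the SEL ones positioned like known sugar responders. Longer sips in starved males would be a result about cord, SEL and PLP combined. I'll first count those clusters in several flies co-stained for effector and serotonin. Then I'll hold back perhaps a third of the recordings for starved flies and controls in a separating test, either selective SEL activation or the flip-out with brain expression verifiably removed.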